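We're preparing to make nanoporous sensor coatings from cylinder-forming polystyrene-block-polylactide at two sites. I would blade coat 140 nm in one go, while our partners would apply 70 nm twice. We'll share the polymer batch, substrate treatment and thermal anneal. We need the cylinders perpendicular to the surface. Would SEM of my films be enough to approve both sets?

No, examine theirs too. Coating history can outlast annealing. On neutral substrates, splitting a PS-b-PMMA film into two blade coats changes PMMA cylinders from random to vertical, and polystyrene cylinders from vertical to flat. Whether your polylactide copolymer does anything similar needs checking.

Make a few films by each route at the same measured total thickness, anneal them side by side and compare fractured edges. If the structures agree, accept both routes for this formulation. If they differ repeatably, have both sites use the number of coats that gives perpendicular cylinders.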